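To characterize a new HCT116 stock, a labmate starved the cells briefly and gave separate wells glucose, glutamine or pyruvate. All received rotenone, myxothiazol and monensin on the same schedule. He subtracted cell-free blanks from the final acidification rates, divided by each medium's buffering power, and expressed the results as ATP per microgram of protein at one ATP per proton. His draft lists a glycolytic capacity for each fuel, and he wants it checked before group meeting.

The arithmetic is sound, but the glutamine and pyruvate entries need a different label. After these drugs, sugar-free cells can acidify enough to mimic perhaps a sixth of the glucose capacity. The source is unsettled, and neither blanks nor a respiratory correction removes it. Those entries therefore give no evidence that the two fuels support glycolysis.

They do give him the floor of his assay. He should call each an apparent capacity, B, and list it with the glucose value, G, and B/G. His own ratio matters more than the rough sixth, which may not carry across cell lines.

Next he should compute G − B within each independent experiment, redo any total capacity or flexibility index with and without B, and keep the claims that survive both versions.

The subtraction is only a sensitivity estimate. If he needs an absolute capacity, he should compare lactate release with proton production over the same interval in glucose and glutamine wells, avoiding pyruvate because it can become lactate without net acidification. Excess acid of about B in the glucose wells supports subtracting, while agreement argues against it.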